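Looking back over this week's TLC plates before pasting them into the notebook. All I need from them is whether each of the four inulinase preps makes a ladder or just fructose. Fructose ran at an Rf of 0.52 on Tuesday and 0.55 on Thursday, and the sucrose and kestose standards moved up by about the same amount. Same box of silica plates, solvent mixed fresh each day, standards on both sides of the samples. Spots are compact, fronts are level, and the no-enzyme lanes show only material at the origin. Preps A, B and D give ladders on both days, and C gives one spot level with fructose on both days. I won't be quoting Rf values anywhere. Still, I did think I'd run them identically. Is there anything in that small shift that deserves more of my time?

No, nothing there deserves more of your time. A shift of 0.03 is ordinary day-to-day variation on silica, where small differences in humidity, temperature, tank saturation or solvent mix will do it even when you work identically. Your standards moved together, and you judge the samples against standards on the same plate, so the comparison holds. The controls are clean and both days agree: A, B and D make ladders, and C gives only fructose under these conditions.

Photograph the plates before pasting them in, since the stain can fade, and cover them with clear tape to keep the silica from flaking.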